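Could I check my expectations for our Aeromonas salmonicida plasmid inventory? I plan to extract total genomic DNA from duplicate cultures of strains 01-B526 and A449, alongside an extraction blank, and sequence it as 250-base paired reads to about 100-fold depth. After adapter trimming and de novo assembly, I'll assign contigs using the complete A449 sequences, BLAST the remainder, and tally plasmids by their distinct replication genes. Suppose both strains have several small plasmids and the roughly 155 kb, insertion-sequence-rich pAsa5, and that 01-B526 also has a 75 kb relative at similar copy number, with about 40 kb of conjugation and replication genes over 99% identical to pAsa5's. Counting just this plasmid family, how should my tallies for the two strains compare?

Let's start with what is in the cells: one family member in A449 and two in 01-B526. Our tally, though, counts distinguishable replication genes in an assembly, so we need to ask whether those two molecules stay separate.

We might hope that assembly errors cancel, since both strains get the same treatment. Insertion sequences will indeed fragment pAsa5 in both. But only 01-B526 has a second molecule sharing 40 kb with it, including the very genes we're counting. That stretch is vastly longer than a read pair can span. Scattered differences could separate short pieces, but at over 99% identity an assembler will usually merge the alternatives into one consensus. Similar copy number gives us no depth contrast to sort them by, and more coverage won't supply the missing linkage.

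Now let's follow the contigs. The merged backbone matches A449's pAsa5, so we assign it there, as we would any surviving near-identical replication gene fragment. Could BLAST of the remainder rescue us? The other 35 kb or so should turn up, but as contigs without a replication gene of their own. We could easily take them for extra pAsa5 cargo or chromosomal islands, and they add nothing to the tally. Duplicate cultures would reproduce the same mistake.

So we should expect a tally of one in each strain, although the truth is two in 01-B526 and one in A449. To spot the hidden plasmid, we can map reads back to pAsa5. In 01-B526, the shared region should have roughly twice the depth of pAsa5's unique, non-repetitive sequence, with variants near 50:50, while A449 should show neither. To establish two separate circles, we need long reads, ideally spanning the shared 40 kb, or a large-plasmid gel such as S1 pulsed-field electrophoresis showing both 155 and 75 kb bands.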